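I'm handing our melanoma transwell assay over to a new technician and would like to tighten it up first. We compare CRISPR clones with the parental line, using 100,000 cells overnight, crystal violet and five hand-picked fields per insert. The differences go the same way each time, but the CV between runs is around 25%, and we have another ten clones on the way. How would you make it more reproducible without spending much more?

I'd drop the hand-picked fields first, because they add both noise and bias. Image the whole membrane at low power, or five fixed positions, and analyze coded images with one Fiji macro. If the cells are too crowded to count, elute the dye in 200 µL of 10% acetic acid and read at 590 nm against a stained cell-free insert.

Then standardize the input. Harvest at 70 to 80% confluence within a set passage range, count twice, reserve one serum lot, and replace "overnight" with an exact time, such as 16 hours. Titrate 25,000, 50,000 and 100,000 cells once to confirm that you're below saturation. Plate each suspension in ordinary wells too, to catch loading and growth differences.

Run the new clones in batches of three or four, with triplicate inserts and the parental line on every plate. Test each on three separate days, reshuffling the batches, and analyze log ratios to parental with each run as one replicate. Much of your 25% may be a shared daily shift that cancels this way. Include two control clones if you can, since cloning alone can alter migration.

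Before handing over, freeze a bank of matched vials and do one run side by side from the same suspension. Watch the swabbing especially, as it transfers poorly through written protocols.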